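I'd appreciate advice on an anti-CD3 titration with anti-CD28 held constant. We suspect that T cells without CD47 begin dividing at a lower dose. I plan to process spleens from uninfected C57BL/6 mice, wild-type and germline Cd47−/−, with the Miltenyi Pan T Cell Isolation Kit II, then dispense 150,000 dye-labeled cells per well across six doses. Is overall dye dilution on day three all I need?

You also need to identify who is dividing. Your knockout preparations will contain extra immature NK cells, which lack the markers the cocktail depletes by. NK1.1+ cells multiply during anti-CD3/CD28 culture too, more in knockouts, and could distort your curve.

Run a viability, CD3, CD4, CD8 and NK1.1 panel on every preparation before labeling. Dispense 150,000 divided by the live CD3+ fraction, so T-cell inputs match. Add sorted CD4+ and CD8+ wells for confirmation if contamination is high or lopsided. Repeat the panel on day three, and draw each curve from NK1.1-negative CD4+ and CD8+ cells.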